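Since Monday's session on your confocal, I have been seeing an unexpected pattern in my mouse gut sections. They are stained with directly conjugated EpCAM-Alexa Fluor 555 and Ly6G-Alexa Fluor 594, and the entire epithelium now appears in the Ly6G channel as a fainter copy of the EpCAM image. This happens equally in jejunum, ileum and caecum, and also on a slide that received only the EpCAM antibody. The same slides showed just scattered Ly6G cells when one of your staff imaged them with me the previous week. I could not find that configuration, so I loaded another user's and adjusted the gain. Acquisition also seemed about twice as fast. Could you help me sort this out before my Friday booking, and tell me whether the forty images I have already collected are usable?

This is almost certainly Alexa Fluor 555 bleeding into the Ly6G channel, as your EpCAM-only slide shows. The doubled speed suggests that the borrowed configuration collects both channels simultaneously, whereas the original was sequential. Its detection window or laser line may also differ.

For Friday, I would do the following:

1. Open a raw file from the assisted session and compare its metadata with Monday's. Most confocal software can restore the configuration from that file with a Reuse or Apply settings command.

2. If you have to rebuild it, use two sequential tracks. Excite EpCAM at 561 nm and collect around 570 to 590 nm, then excite Ly6G at 594 nm, if available, and collect around 610 to 670 nm. Sequential scanning will not help if both tracks use 561 nm.

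3. Set power and gain on a double-stained slide, avoiding saturation. Gain alone cannot remove bleed-through because it scales both signals together.

4. Image EpCAM-only and Ly6G-only slides at those settings. Once the epithelium is at background in the Ly6G channel, save the configuration under your own name.

5. If the copy persists, use spectral unmixing, or move Ly6G to Alexa Fluor 647 for future staining.

Your forty images should be usable for epithelial morphology, but not as they stand for Ly6G counts, intensity or colocalisation. You may be able to rescue them by linear unmixing, provided they are unsaturated and you image both single-stained controls at exactly Monday's settings. If you changed the gain between images, each setting needs matching controls.

Corrected images may be adequate for counting bright cells in the lamina propria, but I would reacquire anything intended for publication or concerning neutrophils within the epithelium. Keep the slides dark at 4°C, and allow the first half hour of your booking for controls.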